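Dear colleague,

When two things can sustain the same outcome, taking one away tells you little about its importance.

Consider lamins, the proteins that form a mesh inside the nuclear envelope. Many also carry a lipid anchor. A mutant that assembles badly can still sit at the nuclear rim because the anchor holds it there, so the defect may become clear only when the anchor is removed too.

Likewise, bacteria lacking their receptor for the iron carrier transferrin can grow on it normally when the plate contains just enough chelator to stop background growth. Another transporter probably collects released iron. More chelator exposes the need for the receptor. In both cases, an unnoticed backup preserves the readout.

Now to your proposal.

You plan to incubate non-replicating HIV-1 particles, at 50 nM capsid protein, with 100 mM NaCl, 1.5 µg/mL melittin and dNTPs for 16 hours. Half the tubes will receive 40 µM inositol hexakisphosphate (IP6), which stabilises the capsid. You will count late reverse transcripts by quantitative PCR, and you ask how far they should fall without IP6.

You too are removing one support and scoring only the outcome. IP6 corresponds to lamin assembly or the receptor, and incompletely stripped membrane may correspond to the anchor. Your melittin, like the low chelator dose, may be enough to run the assay while leaving the backup in place. Expect late DNA to persist without IP6, possibly near the supplemented level, so that the requirement looks slight.

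Below about 2.5 µg/mL at your particle input, melittin can support synthesis without making it depend on IP6. The evidence is thin, and the membrane explanation is unproven. You cannot delete a membrane as neatly as an anchor, so titrate. Start near 10 µg/mL, testing 1, 2.5, 5, 10 and 20, each with and without IP6, alongside controls lacking melittin or dNTPs. Choose a dose where the ratio of supplemented to unsupplemented late copies reaches a high plateau and the supplemented yield stays strong.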